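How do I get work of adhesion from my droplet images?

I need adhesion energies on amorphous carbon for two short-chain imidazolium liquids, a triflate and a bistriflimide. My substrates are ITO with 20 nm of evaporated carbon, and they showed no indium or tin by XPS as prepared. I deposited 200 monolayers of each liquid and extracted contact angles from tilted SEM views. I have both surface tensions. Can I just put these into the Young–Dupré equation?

The equation is W = γ(1 + cos θ), with γ the surface tension, but first find out which solid your angles belong to. These liquids can displace thin evaporated carbon. Expect exposed ITO by roughly 200 monolayers for a bistriflimide and about half that for a short-chain triflate. Your XPS only describes the starting surface.

1. Reimage your samples at 20,000–100,000×, concentrating on pinholes and the ground between droplets. Look for ITO grains, carbon that has drawn back, and very small droplets among much bigger ones.

2. Test suspicious areas by AFM for steps around 20 nm high. Renewed indium or tin signals would back this up, but their absence clears nothing, because liquid can screen them.

3. Prepare 25, 50, 100, 150, and 200 monolayers of each liquid and inspect them likewise. A monolayer is h = [M/(N_A ρ)]^(1/3), about 0.7–0.8 nm, using molar mass M, Avogadro's constant N_A, and density ρ. Dose separate bare ITO alongside, and save undosed pieces of both surfaces.

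4. Reject damaged areas and coating borders, where liquid can get underneath. Bare ITO beside a border is also unsuitable, since its droplets may be enlarged.

5. Measure angles at one dose that the coating survives with both liquids. Try 50 monolayers first. If you find only continuous film, report that without forcing an angle.

6. Review the whole series and the roughness. Droplets that follow a continuous film may stand on a wetting layer, so they need not signal weak attraction. Coating can also add a couple of nanometers of roughness.

7. Calculate W from intact samples only. Angles from damaged ones are apparent values for an altered surface.

Using damaged regions would probably make adhesion to carbon come out too low, and averaging will not fix it. The size of that error is unmeasured, and the evidence for damage is mostly qualitative SEM, so set the cutoff from your own images.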